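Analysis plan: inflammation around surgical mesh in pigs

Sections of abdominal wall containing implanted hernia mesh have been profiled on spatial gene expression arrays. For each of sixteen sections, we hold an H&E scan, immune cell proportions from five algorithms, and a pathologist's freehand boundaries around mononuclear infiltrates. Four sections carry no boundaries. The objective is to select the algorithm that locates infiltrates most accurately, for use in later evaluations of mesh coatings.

**Rationale.** Freehand annotation may omit complete infiltrates. Counting everything outside the boundaries as negative would then favor algorithms with the same omissions. Those spots will be considered unverified on all sixteen sections, and a label audit will precede any ranking.

**Screening.** Expression-based proportions will be mapped alongside an image-only mononuclear cell classifier, averaged within spots by pixel overlap. Unannotated areas high on both will be flagged.

**Sampling.** Candidates will be unannotated spots above the section's 75th percentile plus 1.5 interquartile ranges for any of the five algorithms. Controls will comprise an equally large random sample of other spots and a sample of annotated spots where available.

**Blinded reading.** A second pathologist will receive crops the size of one spot, in random order, without predictions, boundaries, or group identities. Infiltration will be recorded as 1 (low), 2 (middle), or 3 (high). We specify now that grade 3 counts as positive.

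**Interpretation.** A one-sided Wilcoxon rank-sum test will assess whether candidates exceed random controls. An excess, with grades similar to annotated controls, will indicate omitted infiltrates. Nonsignificance against annotated controls will not be reported as equivalence. Grades similar to random controls will suggest algorithm errors, possibly caused by transcript diffusion from adjacent infiltrates.

**Selection.** AUROC and average precision will be calculated under the original labels, under labels corrected only at individually read spots, and with disputed spots excluded. We will declare the comparison unresolved if the ranking differs among these. Should no reader be available, we will list suspect sections and present the exclusion analysis. Predictions alone will never alter a label.

**Limitations.** Evidence for this audit is limited and supplies no expected omission rate for implant tissue. Infiltrates missed by every algorithm may remain hidden. Where tissue permits, we will check the conclusions with an independent leukocyte stain.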